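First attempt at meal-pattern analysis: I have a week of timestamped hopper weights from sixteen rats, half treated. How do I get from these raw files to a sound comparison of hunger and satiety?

Turn the weights into meals, then compare meal size (satiation) and the following pause (satiety, or how slowly hunger returns), with the rat as your experimental unit.

1. Plot each raw trace. Flag refills, handling and spillage, and exclude intervals spanning interruptions.
2. Extract bouts from drops between stable readings, ignoring changes within balance noise, often around 0.05 g. Check that they sum to daily hopper loss.
3. Merge bouts into meals. Start with a ten minute gap and 0.3 g minimum, checking the gap against the trough in a histogram of log intervals. Use one definition for both groups.
4. Calculate intake, meal number, size, eating rate and end-to-start interval per rat, separating light and dark phases.
5. Compare rat summaries with Welch's tests and confidence intervals, eight against eight.
6. Estimate gut fullness, since meals land on earlier food. Start at zero after a long pause, add each meal's grams, and reduce fullness x over each gap to max(0, √x − k × gap/2)². Use one k, whichever best predicts held-out control intervals.
7. For each phase, fit `interval ~ fullness * treatment + (1 | rat)` using end-of-meal fullness, expecting weaker slopes in darkness. Avoid dividing interval by size, which flatters small meals.
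8. Repeat with five and twenty minute gaps, and 0.5 and 1.5 times k, to check that your conclusion holds.

Longer pauses at matched fullness support greater satiety (or slower emptying), while smaller, more frequent meals suggest earlier satiation with compensation. Markedly slower eating should prompt a check for malaise or sedation. Plot results by day too, because a weekly average can hide an effect that fades.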